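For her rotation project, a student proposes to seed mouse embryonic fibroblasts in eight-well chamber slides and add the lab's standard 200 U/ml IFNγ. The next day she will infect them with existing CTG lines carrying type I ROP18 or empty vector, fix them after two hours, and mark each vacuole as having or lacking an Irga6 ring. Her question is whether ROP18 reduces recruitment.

Most people would begin with the standard dose and a tally of rings, and here they would probably conclude wrongly that ROP18 does nothing. It does reduce Irga6 on CTG vacuoles in these cells, but the reduction cannot be seen until IFNγ falls below about 3 U/ml.

The essential revision is to add weaker inductions, reaching 0.3 U/ml, where the gap is widest. Each slide could hold duplicate wells at 0.3, 1, 3 and 200 U/ml. She should use one slide per parasite line, adding a third for CTG with ROP18-D394A to tie any difference to catalytic activity.

A ring can also lose much of its protein and remain a ring. She should therefore stain the slides together, hold exposure constant within each dose, and quantify fluorescence around roughly 40 vacuoles per condition, presenting her tally next to those values.

With these changes the project should proceed, using 0.3 U/ml for the main figure unless control rings are too weak to measure and require the next dose up.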